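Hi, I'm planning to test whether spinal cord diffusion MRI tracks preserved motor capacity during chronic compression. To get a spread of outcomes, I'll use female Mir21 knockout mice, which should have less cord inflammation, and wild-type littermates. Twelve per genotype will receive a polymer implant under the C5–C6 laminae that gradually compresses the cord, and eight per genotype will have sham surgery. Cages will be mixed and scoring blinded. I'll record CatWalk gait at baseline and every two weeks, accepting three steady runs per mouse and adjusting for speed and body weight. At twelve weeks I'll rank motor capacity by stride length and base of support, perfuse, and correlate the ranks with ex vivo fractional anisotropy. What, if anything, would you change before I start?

The aim is to relate fractional anisotropy to motor capacity, with genotype serving to widen the range of outcomes. Much therefore depends on whether stride length and base of support mean the same thing in every mouse.

The implant provokes a local tissue response as well as occupying space, and losing miR-21 could alter that scarring and hence the compression. That would complicate a claim about inflammation, but here it mostly adds useful spread. Developmental effects of the knockout on gait should appear at baseline and in shams. Perfusion and fixation change diffusion, although uniform handling should largely preserve the ordering between cords. Speed, weight, cage and observer effects are already covered.

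The knockout has another consequence that is harder to dismiss. Inflammatory signalling and miR-21 also influence sensory neurons and pain after neural injury, while an implant at C5–C6 can irritate dorsal pathways and roots serving the forelimbs. The genotypes could therefore differ in pain as well as weakness, and not necessarily in parallel.

CatWalk records how a mouse chooses to walk. A capable but sore animal may shorten its stride and shift its stance, while a weaker, comfortable one may cross fairly normally at its own pace. Speed adjustment will not separate them, and neither baseline nor sham measurements capture a difference that emerges only under compression. Accepting only steady runs may also conceal lapses. The ranks could thus misrepresent capacity and distort the correlation, however good the imaging is.

I would keep the design but make accelerating rotarod performance the prespecified measure of capacity, with training before surgery and testing through week twelve, leaving CatWalk secondary. A forced task is not immune to pain, but should depend less on preferred gait. As precautions, I would measure paw withdrawal with von Frey filaments at baseline and endpoint, and adjust the correlation for genotype among compressed mice. I am fairly confident this change is worthwhile, although pain confounding remains a risk rather than a demonstrated effect.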